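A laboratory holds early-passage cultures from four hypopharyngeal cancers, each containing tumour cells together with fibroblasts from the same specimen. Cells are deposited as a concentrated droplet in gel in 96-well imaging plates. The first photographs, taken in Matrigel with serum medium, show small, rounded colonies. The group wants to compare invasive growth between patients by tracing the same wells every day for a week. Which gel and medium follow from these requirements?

Use pure Matrigel at 4 mg/mL, and induce invasion with equal parts complete endothelial medium and fibroblast-conditioned medium.

The reasoning starts from what a traced outline represents. Its area reflects growth, outward movement and any deformation of the gel, so it reports cell behaviour only while the gel stays still. Collagen I would encourage invasion, but it also activates fibroblasts and gives them fibres to haul inward. A dense droplet concentrates that pull, and the gel can fail in about five days. With no safe dose established, collagen must go, and the stimulus must come from the liquid.

1. Grow cancer-associated fibroblasts, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Centrifuge their medium, filter it at 0.22 µm, pool it and freeze it at −80°C.
2. Combine it 1:1 with complete Endothelial Cell Growth Medium 2, which provides EGF, FGF2, IGF1 and VEGF. Merely reducing serum fails to maintain the fibroblasts.
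3. Let 30 µL of the Matrigel set in each well for two hours.
4. Add another 10 µL and, while it is liquid, inject 5,000 cells in 5 µL centrally, since scattered cells grow slowly. If embedding is unnecessary, surface spotting gives faster growth.
5. Feed with the mixture. Renewal every two to three days is sensible but untested.
6. Record area and complexity, which is perimeter²/(4π × area). A circle scores one, and irregular outlines score higher.
7. Stain for E-cadherin and vimentin to verify that both populations remain. Do not count double-positive cells as fibroblasts, because they suggest partial epithelial–mesenchymal transition.

The evidence is narrow and largely qualitative. Keep untreated wells from every patient throughout, looking for retraction from day five and for fibroblasts spreading on the plate bottom. Validate longer runs or irradiation separately.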